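Whatever we administer in order to watch a living process may also change it. Cell biologists mark the endosomal lipid PI3P with a fluorescent binding protein. By occupying the lipid, the marker disperses the cell's central recycling compartment. Cargo still exits on time, so an observer could easily take the scattered arrangement for normal anatomy.

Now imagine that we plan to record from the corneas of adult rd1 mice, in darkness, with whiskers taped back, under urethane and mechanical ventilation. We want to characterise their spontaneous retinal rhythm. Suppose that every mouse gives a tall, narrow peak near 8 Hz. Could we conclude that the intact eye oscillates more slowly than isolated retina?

Our anaesthetic, like that marker, is present whenever we look. The tidy spectrum, like the punctual cargo, makes everything seem well. And we would be crediting the intact eye with something the drug does, because urethane itself brings the peak down to 7-8 Hz and narrows it to around 1 Hz. Unlike the marker's action, this one is unexplained.

So we could conclude only that the retina oscillates. To describe the rhythm, record under ketamine/xylazine, at 87.5 and 10 mg/kg intraperitoneally, topping up within the hour. Expect 10-15 Hz and a width of about 5 Hz, even in paralysed, ventilated mice. That frequency agrees with isolated retina. The evidence is from few animals, none awake, so name the anaesthetic beside your result.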